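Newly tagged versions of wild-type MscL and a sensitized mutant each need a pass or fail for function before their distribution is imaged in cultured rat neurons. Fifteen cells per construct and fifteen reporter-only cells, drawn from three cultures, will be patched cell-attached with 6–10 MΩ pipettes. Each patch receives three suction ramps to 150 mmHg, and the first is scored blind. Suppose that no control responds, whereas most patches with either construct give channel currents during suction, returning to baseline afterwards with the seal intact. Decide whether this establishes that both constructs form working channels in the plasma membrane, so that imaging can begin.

Suction of 150 mmHg is about 20 kPa. For a patch with a radius of curvature near a micrometer, that gives a tension of roughly 10 mN/m, around what wild-type MscL needs to open and above what a sensitized mutant should need. With fairly narrow 6–10 MΩ pipettes, some patches might fall short, so a few silent ones would not trouble me. Insufficient tension could have produced a false failure, but most patches responding removes that concern.

Could the currents come from something else? Neurons have their own mechanosensitive channels, but these typically conduct tens of picosiemens, against nanosiemens for fully open MscL. More directly, the reporter-only cells receive the same ramps and show nothing. Even the smallest majority, eight of fifteen against none of fifteen, would arise by chance only about twice in a thousand comparisons if cells are independent. Using three cultures makes a peculiar preparation unlikely, and blind scoring guards against generous reading.

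Suction this strong can damage a patch, but a ruptured one would not return to baseline with its seal intact, and reversible leaks caused by pressure alone should appear in controls too. Repeated ramps can alter patch geometry and loosen the cytoskeleton, yet scoring the first keeps that history out of the result. Because the recording is cell-attached, the channels carrying the current are in the surface membrane.

The tags might shift the gating thresholds somewhat, and a good share of the protein might remain inside the cell. Neither would overturn a pass for function, which requires only that each tagged construct reach the surface and open and close with tension. Where the rest of the protein sits is a matter for the imaging itself.

On these results both constructs form working channels in the plasma membrane. I would pass them both and begin imaging.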